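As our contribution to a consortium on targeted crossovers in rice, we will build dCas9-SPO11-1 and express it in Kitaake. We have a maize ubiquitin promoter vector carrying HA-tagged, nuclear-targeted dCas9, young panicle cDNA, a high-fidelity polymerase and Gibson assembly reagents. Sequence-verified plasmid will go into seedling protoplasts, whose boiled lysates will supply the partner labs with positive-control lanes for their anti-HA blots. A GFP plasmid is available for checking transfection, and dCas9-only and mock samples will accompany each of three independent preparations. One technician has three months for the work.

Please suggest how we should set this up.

The deliverable here is a verified plasmid and a lysate with a recognizable anti-HA band. Whether the fusion can recruit its meiotic partners or redirect crossovers matters to the consortium, but neither is needed for a boiled positive control. Seedling protoplasts are therefore suitable, and guide RNAs or stable plants would add nothing to this task.

Young panicle cDNA is a sensible source of SPO11-1. Some amplicons could be splice variants, but the planned sequencing will expose these, along with any frameshift or leftover stop codon. Toxicity seems unlikely during overnight expression, since dCas9 does not cut and SPO11-1 should have little activity without its partners.

The more plausible risk is a weak band, because large plasmids transfect less efficiently and a protein of roughly 205 to 210 kDa transfers slowly. Even so, maize ubiquitin is a strong promoter in rice, and I would expect detectable protein, although the yield is hard to predict. The existing controls would locate a failure. GFP reports on transfection, dCas9 alone tests expression and detection of a large HA-tagged protein, and the mock identifies background bands. The fusion should run about 40 kDa above dCas9, enough to distinguish them.

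I would go ahead as proposed. Use the first month to amplify the SPO11-1 coding sequence, assemble it in frame downstream of dCas9 with the HA tag and nuclear signal retained, and verify the plasmid. In the second, transfect the three independent protoplast preparations with their controls, harvest after overnight expression, boil in SDS sample buffer and blot for HA. That leaves the third month for any repeats and for sending the partners frozen aliquots with the blot image and the volume loaded.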